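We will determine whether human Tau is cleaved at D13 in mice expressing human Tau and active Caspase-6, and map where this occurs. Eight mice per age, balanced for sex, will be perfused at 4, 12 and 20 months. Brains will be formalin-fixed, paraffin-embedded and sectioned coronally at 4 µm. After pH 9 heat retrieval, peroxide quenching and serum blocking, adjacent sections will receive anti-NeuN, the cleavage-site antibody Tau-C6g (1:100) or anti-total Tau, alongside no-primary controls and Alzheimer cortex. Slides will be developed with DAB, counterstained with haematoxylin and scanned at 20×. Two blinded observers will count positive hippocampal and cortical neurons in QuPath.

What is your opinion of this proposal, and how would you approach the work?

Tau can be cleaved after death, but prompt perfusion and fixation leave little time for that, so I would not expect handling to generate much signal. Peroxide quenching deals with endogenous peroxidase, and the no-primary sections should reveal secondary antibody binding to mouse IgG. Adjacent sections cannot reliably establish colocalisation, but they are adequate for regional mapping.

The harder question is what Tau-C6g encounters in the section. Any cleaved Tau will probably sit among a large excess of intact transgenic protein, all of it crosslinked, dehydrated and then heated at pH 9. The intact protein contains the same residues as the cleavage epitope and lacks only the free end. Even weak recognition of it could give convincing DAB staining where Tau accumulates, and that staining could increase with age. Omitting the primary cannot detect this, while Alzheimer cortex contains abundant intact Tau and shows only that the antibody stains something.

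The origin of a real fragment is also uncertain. Active Caspase-6 creates new ends on many proteins, and the antibody could even bind an uncleaved neuronal protein unrelated to Tau. What would expose that? Only brain lacking the human epitope, processed identically, and the proposal includes none. If such tissue stains, the unknown target could account for the whole map, and darker staining in transgenic mice might simply mean more of that target.

I would therefore stain wild-type or Tau-knockout sections before the cohort and require them to be blank before interpreting any counts. I would also base the cleavage claim on denaturing blots of frozen brain, with Caspase-6-digested and undigested recombinant Tau alongside. That separates proteins by size and directly tests recognition of intact Tau. A Tau-sized band missing from both epitope-free brain and the undigested standard would support cleavage at D13. No band would leave the question open, since detecting a recombinant fragment does not guarantee detecting a scarce or modified one from brain.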